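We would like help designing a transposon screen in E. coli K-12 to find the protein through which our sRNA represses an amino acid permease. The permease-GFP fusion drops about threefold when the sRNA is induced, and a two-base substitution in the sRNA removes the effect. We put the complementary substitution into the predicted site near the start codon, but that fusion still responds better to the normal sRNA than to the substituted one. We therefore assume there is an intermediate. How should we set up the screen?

The telling detail is that your edited fusion still prefers the normal sRNA. That can happen when the same sRNA segment pairs at two places on the mRNA. Your edit would have left one of them matched to the normal sRNA, so the predicted site could be real and the screen could be chasing a protein that does not exist.

Settle this first. Take 10–15 sRNA nucleotides spanning the substitution and search the entire leader and early coding region, with the known hit masked and wobble pairs allowed. Look by eye too, and retain short matches far from the start codon.

Draw each duplex and compensate the bases facing your substitution, preserving the Shine-Dalgarno core, start codon and folding. For two sites, compare unedited, first-site, second-site and doubly edited fusions. Give each one empty vector, normal sRNA and substituted sRNA, and divide its empty-vector fluorescence by its fluorescence with sRNA.

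If the double switches preference, pairing is direct and you can drop the screen. If no further site exists or joint repair fails, consider misfolding and a wrong prediction before hunting for an intermediate.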